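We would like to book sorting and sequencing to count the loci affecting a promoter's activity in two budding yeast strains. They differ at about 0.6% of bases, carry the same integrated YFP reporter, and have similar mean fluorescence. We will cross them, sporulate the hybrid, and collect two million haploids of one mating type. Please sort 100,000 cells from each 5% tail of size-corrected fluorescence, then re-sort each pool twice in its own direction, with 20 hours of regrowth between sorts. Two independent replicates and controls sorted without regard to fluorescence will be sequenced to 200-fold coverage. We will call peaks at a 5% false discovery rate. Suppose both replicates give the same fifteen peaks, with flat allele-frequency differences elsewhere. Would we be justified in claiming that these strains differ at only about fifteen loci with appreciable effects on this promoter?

Fifteen peaks appearing in both replicates would be convincing as real signals. Your control sorts should expose alleles favoured by regrowth or mating-type selection, and size correction removes the most obvious indirect route to brightness. Repeated sorting narrows the pools to fewer lineages, but drift would not put peaks in the same places twice. At 200-fold coverage, an allele-frequency difference has a sampling error of about five percentage points per marker, which improves on averaging neighbours. An isolated locus of large effect is unlikely to escape.

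The word "only" asks more of the data, because each peak must then represent one locus and each flat stretch none. At 0.6% divergence, your strains differ at roughly 70,000 positions, or one every 170 bases. A single meiosis produces only a few crossovers per chromosome, so variants ten kilobases apart stay together in roughly 97% of spores. What you sort on is therefore the summed effect of a block containing many genes and, across a typical peak, hundreds of variants. Re-sorting strengthens the enrichment but adds no recombination.

Suppose one parent carries an allele that raises expression close to another that lowers it by a similar amount. Both could have substantial effects, yet the block would be nearly neutral. The rare recombinants between them might leave too small a trace to call. Several neighbours acting in the same direction would instead merge into one peak. Both replicates would repeat these omissions faithfully, and the false discovery rate says nothing about missed loci.

Is such clustering plausible here? Similar parental means alongside fifteen peaks suggest that each strain carries both raising and lowering alleles. Fifteen isolated loci could produce your map, but so could many more whose local sums stand out in fifteen places. I cannot tell how large the undercount would be.

Book the sorting and sequencing as a mapping experiment, and report fifteen regions with detectable net effects under these conditions. Treat that as an approximate minimum number of loci, and leave out "only".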